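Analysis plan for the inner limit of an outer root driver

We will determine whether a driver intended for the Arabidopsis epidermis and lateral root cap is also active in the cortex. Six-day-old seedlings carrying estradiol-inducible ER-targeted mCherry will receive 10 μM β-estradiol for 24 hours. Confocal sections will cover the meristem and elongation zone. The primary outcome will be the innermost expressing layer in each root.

Counting all red cells could place this limit too deep, because one inducible ER-mCherry cassette produces a weak nuclear and cytoplasmic halo in neighboring cells. We will therefore add ER-targeted CFP under the same promoter and select a line with clear CFP induction. CFP is detected only in source cells, although reporter sensitivities may differ. Wild type imaged at identical settings will define background, including meristem autofluorescence that could mask faint signal. We will record the innermost layer with a clear CFP-labeled ER network or perinuclear ring, even if it is cortex.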